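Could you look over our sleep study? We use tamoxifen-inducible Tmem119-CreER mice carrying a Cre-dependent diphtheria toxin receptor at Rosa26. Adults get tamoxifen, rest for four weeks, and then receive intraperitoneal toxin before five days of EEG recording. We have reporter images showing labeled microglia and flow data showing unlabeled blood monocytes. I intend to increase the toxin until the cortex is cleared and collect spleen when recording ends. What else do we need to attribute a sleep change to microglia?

Add the lung, and examine it early and at low doses. Its interstitial macrophages keep expressing Tmem119 in adulthood, so tamoxifen may switch on the receptor there too. Four weeks of rest does not guarantee their replacement. They could then die before microglia respond, without any sign in blood or spleen.

1. Search body-wide expression data for Tmem119 and collect the positive tissues. Rosa26 is broadly active, so it adds little restriction. Reporter labeling alone does not establish killing.
2. After your usual induction, try single doses of 0, 50, 150 and 500 ng per mouse, including toxin-treated littermates without the receptor. This range comes from the constitutive Tmem119-Cre, Cx3cr1-LSL-DTR cross, so your thresholds may differ.
3. Harvest brain and peripheral tissues together on days 1, 3, 5 and 7.
4. Obtain absolute counts of CD64-positive interstitial macrophages after excluding the abundant CD11c-high alveolar cells.

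If every dose that works in brain also affects lung, look for a lower one that depletes lung while sparing microglia throughout recording. Altered sleep in that group would argue against a purely microglial explanation.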